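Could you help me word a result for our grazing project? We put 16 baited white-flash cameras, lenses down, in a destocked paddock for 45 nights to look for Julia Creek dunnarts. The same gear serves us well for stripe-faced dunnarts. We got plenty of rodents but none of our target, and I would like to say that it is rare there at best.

Hold off on "rare". Rodents and stripe-faced dunnarts cannot vouch for your target, which this gear may record at a tenth of the nightly box-trap rate.

Other labs' findings are mixed, so first alternate cameras and box traps somewhere it definitely lives. Divide its independent detections by working trap-nights to get each method's p. Then use the camera value to report your chance of any detection, 1 − (1 − p)^720. Expect something like 30%. If it is that low, describe the survey as inconclusive and resurvey with the stronger method, probably box traps.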